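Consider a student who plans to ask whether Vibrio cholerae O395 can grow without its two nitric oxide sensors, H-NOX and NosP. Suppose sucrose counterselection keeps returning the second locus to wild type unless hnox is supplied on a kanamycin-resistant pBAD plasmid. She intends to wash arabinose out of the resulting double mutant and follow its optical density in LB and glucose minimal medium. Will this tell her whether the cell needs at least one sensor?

Her most useful step is to remove the plasmid altogether. Once cured, O395 Δhnox ΔnosP grows almost like wild type, with a very modest lag in minimal medium. The failure of direct construction remains unexplained, but the finished strain is viable. Arabinose withdrawal would obscure this, because any growth could be credited to residual H-NOX.

She should passage the mutant in LB without kanamycin, replica plate with and without the drug, and keep sensitive clones. She should then sequence genomes from before and after curing and report the full genotype.

Sequencing matters because difficult constructions can carry other changes. This mutant has a small unintended deletion in the succinate transporter gene nadC, although restoring nadC leaves its growth unchanged. For any extra mutation in her own isolate, she should restore the gene, confirm expression and measure growth, and also examine a strain lacking that gene alone.

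Her growth curves should then compare the verified null, wild type and both single mutants, all without kanamycin or arabinose.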